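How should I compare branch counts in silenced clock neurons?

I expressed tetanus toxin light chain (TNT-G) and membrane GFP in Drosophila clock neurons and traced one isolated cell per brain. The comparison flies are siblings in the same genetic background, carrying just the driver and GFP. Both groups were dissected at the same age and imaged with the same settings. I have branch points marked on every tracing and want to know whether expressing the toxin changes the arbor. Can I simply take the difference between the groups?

The usual approach is to subtract the control mean from the toxin mean, and its weakness is that any change shared by the control disappears from the answer. That matters when the only control expresses the inactivated toxin, IMPTNT-V. Limited evidence suggests that this construct can slightly alter branching, possibly through leftover activity. If it moved a quarter as far as active toxin, the subtraction would miss a quarter of the effect. Such experiments need reporter-only flies as well.

Your siblings carry just the driver and GFP, so they already are that baseline. Go ahead with the ordinary comparison.

1. Code the tracings so that whoever checks the counts cannot see the genotype.

2. Total the dendritic and presynaptic branch points separately. The toxin can add dendritic branches while reducing terminal ones, and a whole-cell count could cancel the two.

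3. For each region, calculate T − R, where T is the toxin mean and R is the sibling mean. Treat each brain as one observation.

4. Give each difference a Welch 95% confidence interval. For the standard error, divide each group's variance by its number of brains, add the two values and take the square root. Multiply by the appropriate t value to get the margin on either side.

5. Compare the interval with the smallest change you would care about. An interval that includes both zero and that change leaves the question open.

6. Check that GFP brightness does not explain the difference, since fine branches are easier to miss in dim cells.

This tells you whether expressing TNT-G changes the arbor. If you later want to attribute a change to lost neural activity, repeat the experiment with the potassium channel Kir2.1, because the toxin disrupts vesicle trafficking and could affect growth directly.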